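How much does a positive marker promise? I have been reading that Bacillus spores can nearly all retain a plasmid's resistance gene while many lack the fluorescent label it encodes. Labelling also needs the protein to be made, matured and attached. Why it fails is unknown, though uneven plasmid numbers may contribute.

Then there are ageing, poorly flying fruit fly mutants, whose nerve branches hold their length or even grow as their synapses decay. The usual stain marks nerve membrane regardless of what it carries. Both markers certify something less demanding than the outcome sought.

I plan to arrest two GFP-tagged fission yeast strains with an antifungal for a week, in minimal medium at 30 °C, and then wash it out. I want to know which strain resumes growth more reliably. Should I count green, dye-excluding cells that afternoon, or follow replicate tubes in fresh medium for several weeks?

A green, sealed cell is my equivalent of the resistant spore or the long nerve branch, and division is the further achievement. I suspect that the afternoon count would be optimistic, perhaps unequally so between strains.

I cannot assume this for yeast, but drug-arrested Leishmania can keep GFP and exclude dye while most cultures fail to regrow. Lines can even swap ranks between staining and recovery, for reasons still unexplained.

So I will follow the tubes, twelve per strain and schedule, plus untreated controls. I will note absolute viable counts at washout to see whether they predict anything. My result will be the fraction regrown by day 21, with a binomial interval, after passaging the positives and keeping the negatives for late growth.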